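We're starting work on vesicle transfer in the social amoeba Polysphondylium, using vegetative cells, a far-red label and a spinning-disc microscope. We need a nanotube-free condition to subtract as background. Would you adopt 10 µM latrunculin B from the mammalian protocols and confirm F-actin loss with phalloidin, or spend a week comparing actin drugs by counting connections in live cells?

Spend the week. The first option carries an inhibitor into a new organism and verifies only its molecular effect. Losing a building material doesn't guarantee losing what was built from it, since different cells may have different ways of supporting the same shape.

Your amoeba's relative Dictyostelium is a warning. It makes about 25 times as many nanotubes in 10 µM latrunculin B, possibly with help from microtubules, and it also makes them in 5 µM latrunculin A. I can only suspect this of Polysphondylium. If it holds, phalloidin would reassure you while the background was inflated, and your corrected transfer could come out too small or negative.

In Dictyostelium the answer is 50 µM cytochalasin D, which leaves no detectable tubes with or without latrunculin B, so make that your first candidate. Compare vehicle, 10 µM latrunculin B, 50 µM cytochalasin D and the pair, at equal DMSO, for 20–60 minutes. Keep the drugs on and take z-stacks in brightfield or with a fresh membrane stain, without fixing, which damages tubes. Accept a treatment only if it leaves essentially none in about 1,000 cells while another arm shows that you can detect them. If tubes remain, adjust the dose or timing before subtracting anything.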